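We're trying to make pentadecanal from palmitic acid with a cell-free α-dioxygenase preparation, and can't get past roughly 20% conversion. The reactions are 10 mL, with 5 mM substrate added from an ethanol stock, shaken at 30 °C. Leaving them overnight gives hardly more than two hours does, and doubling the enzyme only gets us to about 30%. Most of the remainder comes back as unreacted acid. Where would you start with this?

My best bet is that the enzyme is dying early, since α-dioxygenases tend to inactivate during turnover, with poor palmitate solubility making matters worse. Split a stalled two-hour reaction into four: add fresh enzyme to one, add Triton X-100 to another, flush the third with oxygen, and leave the fourth alone. Compare them by GC an hour later.

- If fresh enzyme restarts it, add your enzyme in portions every 30 minutes and drop to 25 °C. Try catalase at about 200 U/mL too, in case the preparation generates hydrogen peroxide.
- If detergent restarts it, the remaining acid was inaccessible, as palmitate precipitates when the ethanol is diluted. Disperse it in warm buffer at pH 7.5 to 8 with 0.5 to 1% Triton, then cool before adding enzyme. Keep ethanol below about 2%.
- If oxygen restarts it, move to a 100 mL flask. Full conversion needs all the oxygen in about 6 mL of air, so a capped 15 mL tube would run short.

If nothing helps, add 1 mM pentadecanal to a fresh reaction to check for product inhibition, and try a 10% isooctane overlay if you find it. If your buffer is phosphate, HEPES, MOPS or PIPES, also compare palmitate consumption in Tris at the same pH, since those four can inhibit some α-dioxygenases.

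Your fallback is resting E. coli cells expressing the enzyme, an established route to these aldehydes, though you should watch for reduction to pentadecanol.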